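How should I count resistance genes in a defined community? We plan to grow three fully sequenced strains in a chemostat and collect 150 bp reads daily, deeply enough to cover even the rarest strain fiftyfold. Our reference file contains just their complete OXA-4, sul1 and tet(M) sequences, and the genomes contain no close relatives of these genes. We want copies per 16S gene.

Top answer: Sparse counts would normally be the concern, but fiftyfold coverage is ample.

Seeing OXA-4 alongside short reads may remind people of CARD v3.1.4, where its partial duplicates, OXA-33 and OXA-140, draw off reads and make one gene appear to be several. That requires competing entries with shared sequence. Your file has three unrelated, complete genes, so a good match to one cannot tie with another, and the genomes already establish the alleles.

Use an ordinary nucleotide mapper and keep each read's best hit. Count 16S reads as usual, then divide reads per base of each resistance gene by reads per base of 16S.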